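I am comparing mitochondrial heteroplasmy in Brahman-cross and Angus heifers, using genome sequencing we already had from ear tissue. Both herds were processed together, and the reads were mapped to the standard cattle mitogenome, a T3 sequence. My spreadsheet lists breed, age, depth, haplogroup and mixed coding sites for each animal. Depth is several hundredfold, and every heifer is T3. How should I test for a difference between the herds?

Mixed sites appear when reads covering one position disagree, whether through true heteroplasmy, sequencing error, contamination or nuclear copies of mitochondrial DNA. Their number can also rise when an animal's maternal lineage is far from the mapping reference. Had your Brahman crosses carried zebu mitochondria, I would have asked you to remap them to a zebu sequence before counting. However, all your heifers share haplogroup T3 with the reference, whatever their breed, so your present alignments are suitable.

First confirm that both herds had the same quality filters and allele threshold, and that similar numbers of coding positions were callable. Plot the counts by herd, then run a rank-sum test and report the size of the difference with its uncertainty. Use a count regression if age needs adjusting for. Investigate extreme animals and present results before and after removing any.

Describe the outcome as apparent heteroplasmy until important calls are validated, since nuclear copies can contribute reads even with a well-matched reference.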